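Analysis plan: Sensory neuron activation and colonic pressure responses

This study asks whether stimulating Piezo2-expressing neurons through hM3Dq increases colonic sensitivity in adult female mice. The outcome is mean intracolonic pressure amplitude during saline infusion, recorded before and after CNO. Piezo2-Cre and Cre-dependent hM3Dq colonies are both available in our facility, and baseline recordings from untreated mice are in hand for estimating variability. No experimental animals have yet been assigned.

Animals. We will not intercross the lines, because lineage-wide hM3Dq makes CNO dangerous to females, and neither dose reduction nor intrathecal administration has given a safe, effective exposure. Piezo2-Cre-only mice will receive retrograde AAV-hSyn-DIO-hM3Dq-mCherry (about 5 µL in 20 µL of saline) at four colonic muscle sites across 1 cm, approximately 3 cm from the anus. Identically prepared males will be positive controls.

Measurement. After two months, recordings will precede and follow 2 mg/kg intraperitoneal CNO, with respiratory monitoring. A pilot will refine the one-to-two-hour retest interval.

Inclusion. A blinded scorer must find mCherry in T13–L2 and L6 ganglia and none in L4.

Model. We will fit amplitude against sex, treatment and their interaction, with a random intercept per mouse, and report each sex's change with its confidence interval.

Interpretation. If males respond and well-labeled females do not, we will treat the result as possibly biological and will not escalate CNO. If neither responds, we will troubleshoot the preparation. Prior evidence is sparse, so modest female effects remain possible unless our interval excludes them.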